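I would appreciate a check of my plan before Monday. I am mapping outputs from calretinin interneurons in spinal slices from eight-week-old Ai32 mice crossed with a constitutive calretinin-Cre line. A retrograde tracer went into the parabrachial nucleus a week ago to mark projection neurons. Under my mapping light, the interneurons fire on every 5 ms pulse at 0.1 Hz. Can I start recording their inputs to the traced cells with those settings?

The usual first move is to patch a traced cell and give ten 5 ms pulses at 0.1 Hz, and that is right here. A one-week interval causes trouble when tamoxifen has only just switched on Ai32, leaving photocurrents too small to trigger spikes. Your driver is constitutive and has been active since development. Last week's injection only marked the targets, so there is no reason to delay for opsin expression. You have also seen the source cells fire with the light and rate you will use.

Go ahead on Monday. Record each projection neuron in voltage clamp, keep the individual sweeps, and measure response amplitude, latency and jitter. Short, steady latencies identify candidate direct inputs, which you can seek to confirm with tetrodotoxin plus 4-aminopyridine. Do not require them to follow the fast trains used with electrical stimulation, as that could exclude real connections.

Report responding cells as a fraction of those tested. A healthy cell without a response can be scored as having no detectable input in that slice.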